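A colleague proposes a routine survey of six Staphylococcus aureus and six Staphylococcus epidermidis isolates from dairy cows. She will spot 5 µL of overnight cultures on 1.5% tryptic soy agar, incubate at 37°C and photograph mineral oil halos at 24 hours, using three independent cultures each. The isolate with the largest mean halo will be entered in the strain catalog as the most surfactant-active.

The halo procedure is sound, but the catalog entry would claim more than it measures. Under these growth conditions, an S. aureus strain can be second to S. epidermidis by halo and first by the activity of its rinsed 18-hour colony extract. This has not been established for dairy isolates generally, but she cannot assume agreement, and extra halo replicates would not test it.

The main revision is to add a drop-spreading assay from unsprayed duplicate plates. She should rinse colonies with water at 18 hours, transfer each isolate to 500 µL of sterile water and vortex for 10 seconds. She should then lay 20 µL on Parafilm M and measure across the drop after one minute, with water and 1% SDS as controls. More spreading indicates more activity. Unrinsed 24-hour colonies, suspended to matching optical densities, will show whether preparation changes the order.

I recommend going ahead with that addition. The catalog should have separate columns for halo rank and drop rank, and if the leaders differ beyond replicate error, she should list each with its assay.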